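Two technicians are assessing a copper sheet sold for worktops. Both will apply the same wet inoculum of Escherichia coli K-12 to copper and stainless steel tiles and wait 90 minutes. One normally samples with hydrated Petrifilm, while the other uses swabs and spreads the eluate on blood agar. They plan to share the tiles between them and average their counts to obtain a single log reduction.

**Question 1. Can their counts be averaged?**

No. They should expect similar counts from steel, but on copper the film may show 100–1,000 times as many colonies. Cells damaged by copper probably recover when laid straight onto gel, yet perish when rubbed off and vortexed. An average would largely reflect who sampled more tiles.

**Question 2. What should they calculate instead?**

Each technician should sample separate, equal areas of both metals, with matched timing, medium and incubation. For each metal, G = mean log10(film count) − mean log10(swab count). Steel's G captures ordinary collection losses, so G(copper) − G(steel) estimates the effect peculiar to copper. Each technician then reports a separate reduction, mean log10(steel count) − mean log10(copper count). They should plate the entire eluate and treat zeros as below detection, which makes G a lower bound.

**Question 3. Will sharing a medium make them agree?**

It is unlikely to, because the loss seems to occur before plating. Revival is inferred rather than proven, but they can test the medium's role by dividing one eluate between film and agar.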